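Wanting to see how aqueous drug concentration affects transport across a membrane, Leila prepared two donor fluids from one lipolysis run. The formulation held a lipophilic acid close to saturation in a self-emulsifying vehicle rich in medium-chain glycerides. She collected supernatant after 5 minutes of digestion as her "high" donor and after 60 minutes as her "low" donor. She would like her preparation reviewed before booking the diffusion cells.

Collect a new high donor just before enzyme addition, and use the 5-minute sample, with lipase inhibited immediately, as the low donor. Undigested droplets keep drug in the supernatant. Early digestion can drive it into dense oil and precipitate before partial recovery, so Leila's labels may be backwards. Swapping them would still miss the maximum.

Evidence for this timing is narrow, so assay both donors against uncentrifuged totals first. If the high is not near total and the low well below, run a time course. Higher aqueous concentration need not mean higher flux.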